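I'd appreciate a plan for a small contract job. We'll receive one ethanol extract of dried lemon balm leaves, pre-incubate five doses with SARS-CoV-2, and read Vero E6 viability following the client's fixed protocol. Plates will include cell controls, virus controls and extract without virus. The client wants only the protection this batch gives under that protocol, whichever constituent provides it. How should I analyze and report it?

The usual approach is to report protection against dose, which cannot tell you what is responsible. That matters when selecting leaf extracts for new compounds, since in some labs' assays traces of pheophorbide A can explain the entire effect. Your client wants the batch's total protection, so anything this pigment contributes belongs in the answer.

Go ahead as planned. Compute (sample − virus control) / (cell control − virus control) at each dose, flagging toxicity or increased signal in the uninfected extract wells. Report the curve, replicate variation and assay conditions.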